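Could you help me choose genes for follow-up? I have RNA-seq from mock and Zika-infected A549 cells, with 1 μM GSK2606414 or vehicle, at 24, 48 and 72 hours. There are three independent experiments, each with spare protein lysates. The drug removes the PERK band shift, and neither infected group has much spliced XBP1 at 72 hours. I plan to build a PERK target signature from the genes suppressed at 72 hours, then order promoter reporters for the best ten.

Hold the reporter order, because your 72-hour list may mix two arms. Under these conditions, expect the drug to weaken IRE1α phosphorylation partially at 48 and 72 hours, but not at 24. Scarce spliced XBP1 offers no reassurance, since it fades, like ATF4, while the sensors stay phosphorylated.

First, blot every lysate for PERK, phospho-IRE1α, total IRE1α and a loading control. Add tunicamycin controls with and without drug, and check ATF6 cleavage.

Next, divide phosphorylated by total IRE1α to get R, and calculate 100 × (1 − R with drug / R with vehicle) at each time. Test the paired log ratios and review the totals separately.

Then build your provisional signature from times when PERK is blocked and IRE1α is unchanged, probably 24 hours. Label genes from affected times as inhibitor-responsive. The evidence is limited, and reduced phosphorylation does not establish reduced nuclease activity, so do not reassign them to IRE1α.

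Finally, titrate against both sensors before paying for more sequencing, as a selective dose may not exist. Order reporters for late genes once PERK depletion or an unrelated inhibitor confirms them.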